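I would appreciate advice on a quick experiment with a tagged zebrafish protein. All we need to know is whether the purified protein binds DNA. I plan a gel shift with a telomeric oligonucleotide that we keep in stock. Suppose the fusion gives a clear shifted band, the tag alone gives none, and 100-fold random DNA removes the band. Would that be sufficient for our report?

It would. Losing the shift to random DNA would be a poor basis for calling the protein nonspecific, because that takes affinity comparisons among both strands, the duplex and scrambled controls. You only need to establish DNA binding, and a shift that the tag cannot produce does so whatever the sequence preference.

Run free probe, a few concentrations of the fusion and matching molar amounts of tag on the same native gel. With the pattern you describe, report that the purified protein binds DNA in vitro.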